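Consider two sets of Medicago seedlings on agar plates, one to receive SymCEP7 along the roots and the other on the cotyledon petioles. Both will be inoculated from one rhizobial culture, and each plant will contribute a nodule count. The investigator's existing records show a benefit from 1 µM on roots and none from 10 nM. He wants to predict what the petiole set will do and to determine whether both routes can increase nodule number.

Give the petiole route its own concentration series, comprising water and every tenfold step from 1 pM to 1 µM. The reason follows from how a count arises.

Let exposure at CRA2, the receptor in the shoot vasculature, be roughly E = aC, where C is the applied concentration and a represents access. The endodermis holds back most root-applied peptide, so a is probably much larger for petioles. Equal concentrations then produce unequal exposures.

That would matter little if the response simply levelled off. However, petiole treatment raises counts at 10 pM to 10 nM, leaves them apparently unchanged at 100 nM, and lowers them at 1 µM, for unknown reasons. His root dose is a hundred times the upper promoting dose, so predict fewer nodules, appearing later. Make 10 nM the positive control and prepare it precisely.

For the route to be known, peptide must stay where it is placed. Use nitrogen-free agar slopes, hold shoots away from the surface, and prevent runoff. Apply 10 µl to four-day-old seedlings and replenish to that volume each day for five days.

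Exposure must also coincide with root susceptibility, which lasts about 48 hours. Root uptake takes about as long, so root dosing needs at least that lead. Petiole dosing can start at inoculation, but apparently not a day afterwards. This timing is weakly established and can be checked by varying the start.

Because a low count can reflect delay, score before day 14 as well as on it. Allow for variation with about 24 plants per dose and a second independent run. Because the effect changes sign, estimate D = mean at a dose − mean with water separately for every level, testing two-sided. A direct replication may prespecify D > 0 at 10 nM or D < 0 at 1 µM.

It follows that a zero or negative D calls for lower doses first. Promotion through CRA2 should vanish in the receptor mutant, and only wild type should show increased shoot miR2111 precursors 48 hours after 10 nM, so check both. This argument does not cover local root effects, and other peptides, hydroxylation patterns, species or conditions require new curves.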